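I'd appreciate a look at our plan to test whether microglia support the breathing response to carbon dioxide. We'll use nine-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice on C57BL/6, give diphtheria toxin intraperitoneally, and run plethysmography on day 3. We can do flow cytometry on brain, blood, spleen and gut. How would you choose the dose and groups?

Ordinarily you would escalate until microglia decline and check those tissues, but that overlooks the lung. Its interstitial macrophages are depleted at 50 ng, with microglia spared. At 500 ng both fall, as do some lung monocytes.

Treat lung loss as given and count those cells at 24 hours. Try both doses, each with injected receptor-negative littermates, and check microglia on day 3. The 50 ng comparison isn't a proven control, and altered breathing only at 500 ng could still originate outside the brain. Run all four groups, and validate something more selective before crediting microglia alone.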